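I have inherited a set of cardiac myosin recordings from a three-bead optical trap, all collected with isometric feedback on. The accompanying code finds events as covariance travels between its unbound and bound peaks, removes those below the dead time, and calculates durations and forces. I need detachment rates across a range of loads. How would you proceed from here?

Insert a merging stage directly after detection, ahead of the dead-time filter. Short covariance surges can occur mid-attachment under feedback and pass your peak-to-peak test, inflating detachment rates.

Have the code erase a gap only if it spans less than double the covariance window and the steered bead's force never comes back to its unbound level. The force check protects true rapid reattachments. Then filter and measure the rebuilt events.

How often these surges occur is not established, so record the proportion you merge and run your fits both ways.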